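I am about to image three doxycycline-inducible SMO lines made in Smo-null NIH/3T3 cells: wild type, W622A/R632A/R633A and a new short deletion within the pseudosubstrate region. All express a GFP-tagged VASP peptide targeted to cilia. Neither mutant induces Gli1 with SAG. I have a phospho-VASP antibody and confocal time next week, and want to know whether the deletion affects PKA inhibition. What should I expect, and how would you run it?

The staining arises when PKA phosphorylates the VASP peptide, so it gives a snapshot of kinase activity within cilia. Gli1 mRNA accumulates several steps downstream, and a mutant can fail there while still lowering the stain.

Predict a low signal for your triple mutant. Inferring a null-like value from its Gli1 result could overshoot by roughly the entire null-to-rescue range. For the same reason, your deletion could go either way.

1. Add the null parent and an A635S line. A635S is intended to make the pseudosubstrate a real substrate, which PKA is thought to release after phosphorylation. Expect weaker suppression and no Gli1 induction, without requiring a null-level stain.
2. Adjust doxycycline until ciliary SMO matches across expressing lines, since overexpression might mask a modest defect. Collect Gli1 mRNA from sister wells.
3. Give 100 nM SAG for 24 hours, then 100 nM forskolin for 15 minutes. Tune forskolin to an intermediate response and confirm that the PKA inhibitor H89 blocks it.
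4. Outline cilia on GFP in sum projections and expand each mask by about ten pixels to form a surrounding ring. Calculate (ciliary phospho-VASP − ring phospho-VASP)/(ciliary GFP − ring GFP) from mean intensities. Compare biological replicate means.
5. Where suppression remains, test Gαi/o involvement with 100 ng/mL pertussis toxin for 16 hours. Show that this treatment blocks suppression by a ciliary Gαi-coupled receptor such as SSTR3. Expect the triple mutant to keep suppressing.
6. Report both readouts even when they disagree. Low staining proves neither normal PKA binding nor an active pathway. A SAG titration might uncover a partial defect, but that is untested for the triple mutant.

These expectations rest on limited work with tagged, induced SMO, and other groups' results are mixed. Check that your controls separate before interpreting the deletion, and draw no conclusions about PKA outside cilia.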